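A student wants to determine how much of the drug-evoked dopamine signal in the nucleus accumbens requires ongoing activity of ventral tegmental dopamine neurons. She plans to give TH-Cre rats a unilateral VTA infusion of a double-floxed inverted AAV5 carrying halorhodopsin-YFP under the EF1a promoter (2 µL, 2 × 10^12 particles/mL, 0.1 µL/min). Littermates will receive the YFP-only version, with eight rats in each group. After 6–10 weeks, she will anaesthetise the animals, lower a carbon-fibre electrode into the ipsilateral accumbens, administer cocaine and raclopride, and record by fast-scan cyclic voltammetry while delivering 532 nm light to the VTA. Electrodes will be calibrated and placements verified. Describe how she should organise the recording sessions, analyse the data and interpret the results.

One thing to weigh is whether Cre-independent expression could put halorhodopsin into neighbouring cells. It would need to reach functional levels in many of them to matter, and leak from a double-floxed inverted vector at this titre is normally far below that. Staining for TH alongside YFP will check selectivity. Light could also warm the VTA, but brief illumination should have little effect, and her YFP littermates measure it.

She should let the electrode stabilise, record a baseline, give the drugs and wait for a steady rate of transients. She can then alternate roughly five-second illuminations, at about 10 mW, with matched dark periods for ten or more pairs, leaving at least ten seconds for recovery. After identifying dopamine by its voltammogram and separating pH shifts, she should compare transient frequency, amplitude and integrated signal in matched windows, examining any rebound separately. Each rat contributes one light-to-dark ratio per measure for comparison between groups.

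I would expect prompt, reversible suppression with halorhodopsin and little change with YFP. The control-corrected reduction shows how much of the phasic signal depends on the neurons she silenced. It is a lower bound on total dependence on VTA activity, because transduction and illumination are incomplete, so surviving transients do not establish firing-independent release. Background-subtracted voltammetry also leaves the absolute tonic concentration unmeasured.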